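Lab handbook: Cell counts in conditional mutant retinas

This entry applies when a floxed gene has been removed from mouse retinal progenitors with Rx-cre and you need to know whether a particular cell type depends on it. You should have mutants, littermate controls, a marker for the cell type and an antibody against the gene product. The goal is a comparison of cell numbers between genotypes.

Rx-cre deletion can be complete nasally yet mosaic elsewhere, so dorsoventral sections can understate cell loss.

1. Mark orientation and side before enucleation, because locating nasal retina requires both.
2. Map the target protein on oriented wholemounts, because the nasal bias is thinly documented. Follow your map if it differs.
3. Section nasotemporally to capture fully deleted tissue.
4. Report nasal counts separately against position-matched controls, since pooling dilutes the effect.
5. Co-stain survivors for the target, provided that type normally expresses it in adults. Retained protein identifies cells that escaped recombination.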